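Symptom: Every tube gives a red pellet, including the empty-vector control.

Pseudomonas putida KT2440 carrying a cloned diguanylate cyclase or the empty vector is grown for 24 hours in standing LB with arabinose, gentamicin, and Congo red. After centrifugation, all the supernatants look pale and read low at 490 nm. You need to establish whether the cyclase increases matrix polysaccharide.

Likely cause: Gentamicin can bring Congo red out of solution, and the reading cannot separate precipitated dye from matrix-bound dye.

Diagnosis: The size of this loss has not been quantified, so incubate sterile dye medium with and without each additive and spin it. Red sediment or a weaker supernatant identifies interference.

Remedy: Repeat the experiment with gentamicin in the overnights only. Subtracting an antibiotic-containing blank is unreliable, since the soluble dye is already depleted and precipitation may differ when cells are present.

Resuspend the pelleted overnights in plain LB and inoculate at OD600 0.05 into LB with arabinose and 40 µg/mL Congo red. Keep all controls free of gentamicin too. After incubation, disrupt pellicles and centrifuge for five minutes at 14,000 × g. Read A490 against LB for the sample (S), dye-free culture (B), and sterile dye medium (C). Percent bound is 100 × [1 − (S − B)/C]. Adjust for biomass if growth is unequal.

Follow-up: Compare endpoint colony counts on selective and plain agar, because plasmid loss can mask the cyclase's effect.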